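A six-base overhang is usually enough for one DNA strand to displace another at full speed. With peptide nucleic acid, a DNA mimic, I read that this rule overpredicts speed tenfold or more, probably partly because stronger pairs must break. A rule quietly assumes the material it came from.

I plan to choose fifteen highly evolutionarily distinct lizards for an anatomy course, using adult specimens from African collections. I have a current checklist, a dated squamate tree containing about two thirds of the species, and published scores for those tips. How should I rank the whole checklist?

Any quick way of filling the blanks extends numbers from measured cases to unmeasured ones, building in a resemblance that may be false. Sequenced lizards are my DNA, and the probably atypical remainder are my mimic. Genus means can run about 40% high, admitting the wrong lizards, while sharing relatives' scores can run a third to a half low, excluding good ones.

So I won't rank imputed scores alongside tree-derived ones, which may be fine. I'll impute positions instead, holding the molecular topology fixed and sampling complete dated trees with missing species confined to their genus or family. Reports conflict, so I'll check the published scores against my new ones. Then I'll rank by median fair-proportion distinctiveness, filtering for available specimens last.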